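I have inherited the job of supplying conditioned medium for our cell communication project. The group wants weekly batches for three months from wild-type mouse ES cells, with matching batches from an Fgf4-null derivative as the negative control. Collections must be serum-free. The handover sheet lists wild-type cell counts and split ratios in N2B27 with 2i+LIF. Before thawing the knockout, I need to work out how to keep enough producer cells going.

I should maintain the knockout on fibronectin in 2i+LIF with 10% fetal bovine serum, and take serum off the production dishes at least one day before collection begins. After that washout, I'll add fresh serum-free medium for conditioning, so that serum signals are less likely to reach the recipient cells.

My first instinct was to use the handover sheet for both lines, since MEK is inhibited anyway. But Fgf4-null cells can lose much of their proliferation rate over extended culture in serum-free 2i+LIF. Across three months, my control batches could end up coming from far fewer cells, making them poorer in other secreted factors too.

I'll give the wild-type producers the same serum history and match cell numbers per volume at collection. Serum may not close the growth gap, so I'll calculate F as harvested over seeded cells and split no more thinly than 1:F.

I know of no growth curves for this effect, only one laboratory's observation. Tracking cumulative doublings for both lines will tell me whether my supply is holding up.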